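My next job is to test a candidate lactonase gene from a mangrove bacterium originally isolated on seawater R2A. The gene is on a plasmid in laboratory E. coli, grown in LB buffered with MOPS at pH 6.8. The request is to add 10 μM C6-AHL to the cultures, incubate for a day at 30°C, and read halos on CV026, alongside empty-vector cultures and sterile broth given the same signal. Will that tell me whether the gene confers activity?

The mention of seawater R2A makes me pause. When C6-AHL sits for a day in that medium, or in seawater casamino acids medium, the CV026 halo can disappear with no cells involved. If I were assaying cultures in either, I would transfer the cells to phosphate-buffered saline first.

Here, though, R2A is only part of the gene's history. The cells I'm testing are E. coli in buffered LB, and none of the isolation medium will touch the signal or the biosensor. I have no reason to add a transfer step.

The routine controls cover what I need. Sterile broth with signal should give a strong halo after the full incubation, and the empty-vector culture shows what the host does without the gene. As in any direct assay, I'll check that the cultures stay below about pH 7.5, because growth can raise the pH.

I'll dose the cultures directly, as requested. With those checks passed and a purple halo from the empty vector, I'll take halo loss in the clone as evidence that the gene confers activity.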